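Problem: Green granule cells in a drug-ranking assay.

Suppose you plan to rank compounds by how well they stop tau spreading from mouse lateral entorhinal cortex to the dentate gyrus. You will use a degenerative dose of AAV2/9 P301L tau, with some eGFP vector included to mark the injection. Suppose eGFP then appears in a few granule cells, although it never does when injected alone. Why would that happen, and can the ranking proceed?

When tau destroys this projection, a harmless reporter delivered with it appears in scattered target neurons. Reporter alone remains within the pathway, even at a higher dose, so that control falsely makes tau look uniquely mobile.

The leading explanation is that vector gets out of dying terminals and transduces granule cells, which then produce the proteins themselves. Uptake of spilled protein has not been ruled out.

1. Keep the mixed injection as a formal control. Give 2 billion particles each of the eGFP and tau vectors, compare with 3 billion of eGFP vector alone, and score both proteins in granule cells at five weeks.

2. Measure entorhinal neuron survival and terminal loss in every treatment arm. A compound that preserves the pathway could lower downstream labeling without blocking propagation at all.

3. If your capsid, promoter or pathway differs from the established case, which is synapsin I-driven AAV2/9 in the mouse lateral perforant pathway, compare reporter plus tau vector with reporter plus harmless vector. Match reporter dose, total particles, capsid, promoter and timing. Downstream reporter mainly with degeneration shows a nonspecific route without identifying it. Similar labeling in both suggests spillover or transfer from intact axons. Neither supports specific propagation. If only tau appears, go on to step 4, because the reporter may be shorter-lived or harder to detect.

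4. Before assigning a mechanism or switching models, probe labeled granule cells for transgene RNA by in situ hybridization. Transcripts point to vector transfer, which a vector-free model avoids. Their absence favors protein uptake, provided weakly transduced neurons test positive. Uptake can also be nonspecific, so a degenerating vector-free model still needs a bystander protein control.

With eGFP present downstream, do not rank compounds as propagation blockers from these counts. Rank them for neuroprotection instead, using source neuron survival against vehicle and checking that tau expression is comparable.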